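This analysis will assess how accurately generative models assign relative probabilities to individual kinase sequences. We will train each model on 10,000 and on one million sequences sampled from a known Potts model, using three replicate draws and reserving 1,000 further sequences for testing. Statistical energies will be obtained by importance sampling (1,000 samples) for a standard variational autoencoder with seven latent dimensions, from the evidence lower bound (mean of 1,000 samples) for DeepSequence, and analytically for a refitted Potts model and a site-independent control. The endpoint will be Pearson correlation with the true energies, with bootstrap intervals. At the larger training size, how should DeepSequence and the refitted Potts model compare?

A Potts model gives each sequence's negative log-probability exactly, apart from a constant that does not affect Pearson correlation. The refitted model also has the same form as the generator, so its error should shrink towards zero as training data increase. DeepSequence must approximate those couplings through a latent representation, and its evidence lower bound falls below its log-probability by an amount that depends on how well the encoder approximates the posterior.

That gap could be sizeable, and averaging 1,000 samples does not remove it, but only its variation between sequences affects the correlation. As a rough illustration, if energies have a standard deviation of 20 nats, an unrelated gap varying by 3 nats lowers the correlation by about 1%. For the bound to determine the ranking, DeepSequence's exact probabilities would have to rival those of a correctly specified model trained on a million sequences. That is unlikely, so the bound may alter the margin modestly without changing the order.

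At one million sequences, we therefore expect the refitted Potts model to correlate almost perfectly with the true energies, and DeepSequence to correlate strongly but less well. We will bootstrap the difference in correlation using the same resampled test sequences for both models, and use the site-independent control to show how much agreement conservation alone provides. A positive difference, with intervals excluding zero in all three draws, will be read as more accurate sequence scoring by the Potts model on this Potts-generated target.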